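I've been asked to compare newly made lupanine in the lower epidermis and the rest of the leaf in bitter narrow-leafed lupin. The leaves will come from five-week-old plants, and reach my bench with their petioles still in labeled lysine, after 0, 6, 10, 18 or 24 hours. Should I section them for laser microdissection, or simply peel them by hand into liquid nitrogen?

Peeling makes me hesitate, because a tissue pulled from its neighbors may cease to reflect the leaf. Lupin peels left in medium lose almost all their alkaloids within hours, for no established reason, and can pass for nonproducers.

But that takes time spent in isolation. All my labeling happens in the intact leaf, and the peel will be frozen seconds after it comes off. These are just the conditions under which hand peeling works in this species. Microdissection is useful when an epidermis won't peel, and this one will.

I'll peel by hand, then, taking at least three leaves per time and freezing peel and remainder separately. I'll measure labeled lysine and both forms of lupanine, normalize to mass and internal standard, and compare the time courses.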